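Read quickly, the dendrite work says that whatever calcium a T-type blocker removes must have entered through T-type channels. But those blockers also shrink the local voltage spike, so other channels probably open less and the T-type share is inflated.

Honey has a similar trap. Catalase is added to destroy peroxide, and the antibacterial activity lost is credited to peroxide. Yet it also weakens another ingredient, methylglyoxal, by an uncertain route. Both subtractions lump two contributions together.

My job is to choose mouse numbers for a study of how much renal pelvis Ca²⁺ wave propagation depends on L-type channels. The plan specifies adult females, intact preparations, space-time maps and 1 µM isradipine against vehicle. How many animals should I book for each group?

I would be sizing the study around another one-drug subtraction. Isradipine is my catalase, and the T-type channels it also inhibits are my methylglyoxal. At this dose it abolishes detectable waves, so a power calculation would request very few mice to confirm a possibly overstated L-type role.

Nicardipine at 1 µM leaves frequency and propagation nearly intact. Its failure may reflect the less sensitive L-type channel Cav1.3, while isradipine's success may involve T-type block. Neither is proven. I will book a twelve-mouse pilot, three each for nicardipine, isradipine, T-type-selective TTA-A2 and time-matched vehicle, testing tenfold steps from 1 nM to 10 µM. The variance among animal averages will then set the final numbers.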